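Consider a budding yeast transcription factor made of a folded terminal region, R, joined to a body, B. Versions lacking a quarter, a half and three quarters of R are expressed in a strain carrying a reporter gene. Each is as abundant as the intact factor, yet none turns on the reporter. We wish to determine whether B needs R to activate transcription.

Suppose each cut destroys R's own function. Write the background-corrected activity as A = b × f, where b is the activity of B alone and f is the fraction spared by the leftover piece of R.

Observing A = 0 implies either b = 0 or f = 0. Every partial deletion leaves a piece that could disable B without reducing its abundance, so additional partial deletions that fail cannot separate these possibilities.

Removing all of R sets f = 1, giving A = b. Activity can therefore reappear. Assay B alone against intact and null controls, trying several endpoints because the boundary is uncertain.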